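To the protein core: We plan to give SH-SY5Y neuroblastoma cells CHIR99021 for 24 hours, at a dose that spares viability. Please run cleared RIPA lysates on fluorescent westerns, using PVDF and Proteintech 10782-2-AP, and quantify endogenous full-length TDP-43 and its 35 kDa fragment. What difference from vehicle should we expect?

Dying cells could distort cleavage, but your dose avoids that.

We are less comfortable having one reagent report two versions of a molecule, because a version that responds weakly gets undercounted. RNA–DNA hybrids counted by enzyme digestion suffer this way: some survive, probably because the displaced DNA strand folds tightly, and go unscored.

Your polyclonal can likewise show full-length protein and miss the fragment, despite an overlapping immunogen. Nobody knows why. You could see no change when the fragment has actually fallen by more than half.

We suggest Abcam ab57105 at 1:1,000, overnight at 4°C, with a near-infrared anti-mouse secondary. Experience varies between labs, so first send spare vehicle lysate for us to try both antibodies. We will proceed once the fragment is strong enough to stay measurable after such a fall, quantifying each band from data in which it is unsaturated.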